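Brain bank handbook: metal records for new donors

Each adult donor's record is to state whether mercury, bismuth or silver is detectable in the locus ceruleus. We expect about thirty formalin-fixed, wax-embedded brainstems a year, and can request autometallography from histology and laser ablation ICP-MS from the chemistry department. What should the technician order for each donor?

1. Order two adjacent sections and compare the same side, because metal varies between sides.
2. Have one stained in every case, since stained cases can map none of the three metals.
3. Have the other mapped even when the stain is negative. This matters most: around half or more of stain-negative donors show one of these metals on maps, silver most commonly.
4. Record both results. If both are positive, list the mapped metals as candidates, because maps do not identify grains, and order a silver-removal control before entering "silver grains".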